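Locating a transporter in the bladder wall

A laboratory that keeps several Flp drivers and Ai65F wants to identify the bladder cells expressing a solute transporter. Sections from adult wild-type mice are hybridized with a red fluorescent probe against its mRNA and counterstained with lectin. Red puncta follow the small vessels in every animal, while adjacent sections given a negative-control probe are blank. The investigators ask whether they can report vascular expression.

They can. Red bladder vessels are suspect when the color is tdTomato from Ai65F, which can be produced in visceral vessels without Flp. Such experiments need the same organ from reporter-only mice before any interpretation. These sections, however, come from wild-type animals, which carry no reporter, and the probe detects the transcript itself.

Score the hybridization normally. Count puncta per cell in lectin-positive vessels, compare with the negative probe at identical settings, and summarize by animal. Report that the transporter's mRNA is present in adult bladder vessels.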